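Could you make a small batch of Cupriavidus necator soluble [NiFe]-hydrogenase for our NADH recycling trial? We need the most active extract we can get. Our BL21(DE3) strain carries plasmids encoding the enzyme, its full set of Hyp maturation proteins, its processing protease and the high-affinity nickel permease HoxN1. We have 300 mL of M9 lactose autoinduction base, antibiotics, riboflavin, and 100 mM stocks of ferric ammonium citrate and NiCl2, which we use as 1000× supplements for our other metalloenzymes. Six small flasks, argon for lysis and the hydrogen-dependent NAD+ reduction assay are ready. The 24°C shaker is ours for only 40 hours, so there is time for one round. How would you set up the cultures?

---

Let's start from what we'll record, which is NADH formed per minute per milligram of extract. For that, the cells must grow, induce, make the subunits, build the metal centre, process the large subunit and keep the flavin through lysis. Plenty of cells and plenty of protein could still give us little activity, so which step is exposed?

Maturation machinery would be my first suspect, but you have supplied the Hyp proteins and protease. Riboflavin covers the flavin, and 100 µM iron is reasonable for an enzyme rich in iron-sulfur clusters. I know this hydrogenase to be oxygen tolerant, so aerobic growth with lysis under argon should do. Forty hours is tightish in cool M9, but workable with a healthy inoculum.

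That leaves nickel, which your usual dilution puts at 100 µM. BL21(DE3) is known to import nickel poorly because its FNR regulator is defective, so a large dose would ordinarily make sense. But your strain has HoxN1, which removes that barrier. The same dose could now overload the cytoplasm, where nickel competes with iron and disrupts iron-sulfur proteins, and M9 offers little organic material to bind it. Our assay needs those clusters to carry electrons to NAD+, so activity could fall even in a culture that looks fine, though labs have had mixed results on whether this much nickel hurts or helps.

Could we just omit nickel? Trace contamination probably wouldn't supply an overexpressed enzyme. I'd guess the optimum is around one to a few micromolar, but I'm not sure enough to stake the only round on one dose. With the uncertainty spanning a hundredfold, different doses will serve us better than duplicates.

So I'd set up six 50 mL cultures from one starter, all with antibiotics, riboflavin and 100 µM ferric ammonium citrate, and dilute the nickel stock to give 0.3, 1, 3, 10, 30 and 100 µM. Shake them at 24°C for nearly the full 40 hours, lyse them separately under argon, and assay each per milligram of protein. Your trial gets the most active extract, pooled only with any that match it.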